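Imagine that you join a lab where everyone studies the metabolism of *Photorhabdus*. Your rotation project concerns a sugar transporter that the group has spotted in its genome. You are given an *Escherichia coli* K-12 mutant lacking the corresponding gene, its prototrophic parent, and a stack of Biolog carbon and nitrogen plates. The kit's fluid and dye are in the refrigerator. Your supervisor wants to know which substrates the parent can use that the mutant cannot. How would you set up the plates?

You might hear a warning at the next bench about the kit's fluid, IF-0a. There is limited evidence that it inhibits *Photorhabdus*, and the strains tested also fail to use inorganic nitrogen. People profiling that genus therefore substitute M9 salts without ammonium, supplying a trace of Casamino Acids for carbon tests or mannose for nitrogen tests.

But ask yourself which cells are going into your wells. They are *E. coli* K-12. This organism respires well in IF-0a and readily uses ammonium, so you should follow the ordinary protocol.

Start by growing parent and mutant on the same agar for the same time. Swab each into IF-0a, and make up the suspensions with 1× Dye Mix A so that both finish at 85% transmittance. Match them carefully, because unequal cell numbers can look like a phenotype.

For the carbon plates, those suspensions are ready. Adding Casamino Acids would just give the cells another carbon source. For the nitrogen plates, include 20 mM sodium succinate and 2 µM ferric citrate, as usual. Pipette 100 µL into every well, set up three independent replicates per strain, and incubate at 37°C, taking readings every quarter of an hour for two days.

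When the curves arrive, look at your controls first. The parent should respond strongly to glucose and to ammonia, while the negative wells should stay low. Make sure that the mutant still respires succinate too, since your nitrogen comparison depends on that.

Now find the substrates for which the parent consistently rises above its negative control and the mutant falls short of the parent. Those are your candidates. The dye reports respiration, so follow up with growth tests, and restore the gene to confirm that its loss explains the difference.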